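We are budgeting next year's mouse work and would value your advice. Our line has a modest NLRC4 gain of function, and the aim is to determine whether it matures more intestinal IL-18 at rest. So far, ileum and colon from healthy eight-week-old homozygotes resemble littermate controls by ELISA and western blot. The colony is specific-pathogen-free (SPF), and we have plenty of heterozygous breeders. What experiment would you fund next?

I would fund a germ-free comparison with parallel SPF groups. Your controls already make substantial IL-18 in response to their microbiota, which can swamp a modest genetic effect. That background largely disappears without microbes, while the mutation may sustain its own output.

1. Measure serum IL-18 now, because an elevation would strengthen the funding case.
2. Have a gnotobiotic facility rederive heterozygotes by embryo transfer and intercross them in isolators. Allow several months, monitoring sterility by culture and 16S PCR.
3. Assemble homozygotes and wild types under each housing condition, matching age and sex and choosing numbers from pilot variance.
4. Flush, weigh and snap-freeze whole ileum and colon. Assay everything together, normalize to weight, and blot individual mice to separate the 24 kDa precursor from mature 18 kDa IL-18.
5. Test the genotype-by-housing interaction in each segment. Claim increased maturation only if the mature band strengthens.

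The supporting evidence is slim, so confirm that germ-free controls fall well below SPF controls. Antibiotics deplete incompletely and are an untested substitute. Protect the SPF budget, because a phenotype requiring microbial ligands could vanish in isolators.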